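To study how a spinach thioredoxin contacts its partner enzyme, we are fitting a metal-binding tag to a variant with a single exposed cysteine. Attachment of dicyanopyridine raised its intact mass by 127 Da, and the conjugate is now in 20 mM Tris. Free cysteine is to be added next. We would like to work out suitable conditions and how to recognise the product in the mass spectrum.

Each peak in the spectrum arises from molecules that have undergone a particular number of condensations. A condensation adds cysteine and expels ammonia, for a net 104 Da. Thus the number of converted nitriles is (total mass gain − 127)/104, and a complete site appears at +335 Da.

Molecules get there only by passing through +231 Da, and both steps are slower than familiar cyanopyridine chemistry implies. With around 10 mM cysteine, expect essentially no reaction overnight in your buffer, and only one addition if salt is present. It follows that you must raise both salt and cysteine.

Combine 50 µM conjugate with **300 mM NaCl and 0.5 M cysteine**, plus 50 mM Tris-HCl and 10 mM TCEP, all as final concentrations at pH 7.5. After 30 minutes at 25 °C, measure the mass again. Remove the salt only when the formula gives two.

The evidence on salt is qualitative and narrow. To see how strongly your thioredoxin responds, follow aliquots with and without NaCl.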